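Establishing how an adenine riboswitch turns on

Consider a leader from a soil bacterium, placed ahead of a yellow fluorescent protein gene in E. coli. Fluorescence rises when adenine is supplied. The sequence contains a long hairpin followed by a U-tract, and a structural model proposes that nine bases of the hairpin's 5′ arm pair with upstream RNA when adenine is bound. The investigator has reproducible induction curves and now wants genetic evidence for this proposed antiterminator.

A natural test is to flip the nine terminator pairs, moving each base to its partner's position. The antiterminator can no longer pair, the terminator can, and the cells should be dim. Yet complementarity, GC content and an intact U-tract do not guarantee termination. As few as four flips at the loop end can impair it, and a heavily flipped switch may be stuck on. The task is to find mutants that break only the antiterminator.

First, list the terminator pairs whose 5′ bases serve both structures.

Second, build two cumulative series, one from each end of that segment, adding a single flip per construct. Skip no early steps, because the useful range may be only two or three flips.

Third, for the wild type and every mutant, make a companion reporter lacking the aptamer, including the antiterminator's upstream strand. These companions matter most, because they show how each terminator performs without a competitor. A disrupted U-tract control cannot explain why a mutant is bright.

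Fourth, measure replicate cultures of the complete switches with and without adenine, together with the companions, and calculate:

Readthrough = (F − B)/(C − B)

Here F is companion fluorescence, B is cellular background, and C is the signal from a matched reporter with no terminator.

Fifth, retain mutants whose readthrough is close to wild type, considering both replicate variation and the switch's dynamic range.

Finally, read each switch beside its companion. Low expression in both conditions with normal termination supports the model. High expression with a leaky companion indicates terminator damage and does not count against it. High expression with normal termination suggests an unintended fold involving upstream RNA. Rest the conclusion on the smallest locked-off mutants, and check that both series agree.

The numerical guidance derives from one terminator, and the cause of the damage is unknown, so the companions must define the range for each new switch. If no usable range appears, mutate the antiterminator's upstream strand where the aptamer permits. This procedure does not transfer directly to translational or Rho-dependent switches.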